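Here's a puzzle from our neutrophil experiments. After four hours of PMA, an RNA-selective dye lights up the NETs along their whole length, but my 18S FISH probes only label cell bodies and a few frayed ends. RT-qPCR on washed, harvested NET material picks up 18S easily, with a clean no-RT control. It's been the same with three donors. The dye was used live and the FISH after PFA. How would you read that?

My best guess is that RNA is on the NETs, but your probes can't reach it. A small dye can enter bundled, protein-coated chromatin, whereas a probe needs an exposed, unpaired stretch, and PFA may lock the packing in place. Labelling at frayed ends fits that, and the cell bodies show that the probes work.

Neither positive result proves it, though. RNA-selective dyes also bind DNA to some extent, and harvested NETs carry cell remnants that could supply all your 18S. The other possibilities are therefore that the dye is reporting DNA, that RNA washes away during FISH, or that the strands mostly carry other RNAs or fragmented 18S.

I'd separate these with parallel coverslips from one donor:

- Treat unfixed NETs with DNase-free RNase A at 100 µg/ml for 30 minutes at 37°C, then add the dye. Loss of staining with the DNA intact supports RNA. If it persists, try RNase H for RNA:DNA hybrids. Resistance to both suggests DNA binding, although protected RNA remains possible.
- After fixation, try proteinase K at 1 and 5 µg/ml for five minutes, heating at 75°C for three minutes in 50% formamide with 2× SSC and probe, and both together. Rescue by protease points to protein masking, while rescue by heat suggests base pairing. Include a scrambled probe and an RNase control, since denaturation also exposes DNA.
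- Stain with the dye live, after PFA and after mock hybridisation. If staining disappears along the way, suspect RNA loss or poor dye performance after PFA, and try cold methanol fixation.

If neither heat nor protease helps, try a light digestion with RNase-free DNase I before hybridising. This can expose RNA shielded by DNA in Pseudomonas biofilm fibres, but may not carry over to NETs. They dissolve readily, so titrate from a very low dose and digest the controls equally.

Use poly-L-lysine coverslips, pipette at the edge and counterstain for DNA, because a detached NET looks just like a negative one.

If the dye signal is RNase-sensitive but FISH stays negative, spin the cell remnants out of your harvest and sequence the RNA, including the small fraction, before choosing new targets.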